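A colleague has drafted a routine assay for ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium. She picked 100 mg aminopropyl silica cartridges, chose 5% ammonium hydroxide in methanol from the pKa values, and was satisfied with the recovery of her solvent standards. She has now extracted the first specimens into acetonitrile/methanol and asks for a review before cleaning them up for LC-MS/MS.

The elution should change before she uses those extracts. Methanolic ammonia recovers both markers well, but it also releases meconium interferences, which solvent standards cannot reveal. Going straight to 5% formic acid in methanol would likewise bring impurities off with EtG.

After loading, rinsing with methanol and drying, she should collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. The solvent is the essential change, because EtG and the impurities remain bound in acetonitrile. Next she should send 1 mL of 1% formic acid in methanol to waste, followed by 1 mL of methanol. This clears impurities while retaining EtG, but is only established after the ammonia step. Following three minutes of drying, 1 mL of 3% formic acid in methanol releases EtG. The eluates must be evaporated separately, since mixing them wet produces ammonium formate and suppresses the signal.

Experience with this sequence is limited to one sorbent brand. She should assay all fractions from spiked meconium and reduce the acid wash's strength or volume if EtG escapes into it.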